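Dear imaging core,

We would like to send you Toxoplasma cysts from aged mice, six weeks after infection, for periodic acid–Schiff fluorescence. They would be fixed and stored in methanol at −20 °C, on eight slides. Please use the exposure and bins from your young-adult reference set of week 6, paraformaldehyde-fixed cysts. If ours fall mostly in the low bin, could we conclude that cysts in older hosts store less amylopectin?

Dear colleagues,

You would be reading your specimens against a scale built from specimens prepared another way. Intensity bins have no fixed meaning in terms of quantity. They carry over only if the same amount of material gives the same brightness, and preparation can change that.

In this case it does. Cysts fixed and stored in methanol fluoresce more weakly than paraformaldehyde-fixed cysts kept in buffer, as our references are. This surprises people who use alcohol to retain glycogen, but amylopectin is already insoluble in water. We don't know what causes the dimming.

Your cysts would thus tend toward the low bin even if host age made no difference, and the conclusion wouldn't stand. Trends among your own slides should remain readable, but the effect has only been described qualitatively, so we can't convert between the two sets.

Please fix the deposited cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then store and deliver them in PBS at 4 °C. That gives the stronger signal our bins were set for. Include cysts from young adults, fixed identically and stored equally long, and we'll stain everything together. A downward shift against those controls would then support your interpretation.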